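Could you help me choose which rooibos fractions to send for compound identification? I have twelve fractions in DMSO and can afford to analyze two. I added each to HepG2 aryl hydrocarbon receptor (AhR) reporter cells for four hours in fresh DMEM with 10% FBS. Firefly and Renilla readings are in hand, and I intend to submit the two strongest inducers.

Remeasure before spending that budget, because your dosing medium may have shaped the shortlist. Fresh DMEM, even stored dark, can push an AhR reporter a few hundred times above its level in phosphate-buffered saline (PBS). FBS removes anywhere from a third to nearly all of that signal, unpredictably, so an active fraction can look inert.

1. Dilute fractions to non-toxic, non-saturating doses in warm calcium- and magnesium-free PBS, matching DMSO throughout.
2. Include vehicle and a known agonist. Run everything in triplicate, with and without the antagonist CH-223191 at 10 µM.
3. Rinse off the medium, expose for four hours at 37°C, check attachment and lyse.
4. Divide each firefly/Renilla ratio by the mean vehicle ratio in that fluid.
5. Repeat in pure adult human serum, where background is also low but the order can reverse.

Favor fractions that are strong in both fluids and also raise CYP1A1 mRNA. How well this assay separates close candidates is unknown, so see whether your leaders hold across days.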